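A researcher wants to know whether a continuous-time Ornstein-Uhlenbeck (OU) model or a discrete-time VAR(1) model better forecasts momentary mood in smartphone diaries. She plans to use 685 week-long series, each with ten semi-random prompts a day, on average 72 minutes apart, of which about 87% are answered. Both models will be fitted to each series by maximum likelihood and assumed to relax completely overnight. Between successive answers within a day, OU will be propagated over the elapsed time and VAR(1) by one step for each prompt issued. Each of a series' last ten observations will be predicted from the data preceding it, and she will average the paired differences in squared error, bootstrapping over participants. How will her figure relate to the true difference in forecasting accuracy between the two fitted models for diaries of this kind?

The target is the difference in forecast error between these two fitted models on diaries with this sampling pattern. Both predict the same observations from the same history, so pairing removes much of the variation due to some people and moments being harder to predict.

Missed prompts might seem to favour OU, because it knows how long each gap lasted. That would matter if VAR(1) treated successive answers as one step apart regardless of omissions. Here it advances once per prompt issued, so a single missed prompt gives two steps, corresponding to about 144 minutes on average, and both models relax further across the gap. Only about 13% of prompts are missed, and both models receive the same overnight reset. OU retains knowledge of the exact spacing, but any benefit or harm from using it is part of the real difference being measured. Dropping the long intervals would make the test less representative.

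Information could also leak from the test observations if parameters were estimated once from the complete series. Predicting each observation from the preceding data means that the parameter fits must also stop before that observation, which prevents this. With about 61 answers per series, the fits will use roughly 51 to 60 observations. Their estimation error belongs in a comparison of fitted models, and the slight shortfall from a full week is unlikely to alter it much.

Her figure should therefore be an approximately unbiased estimate of the true difference in mean squared forecast error for answered prompts near the end of such diaries, with no built-in tilt towards OU. Bootstrapping over participants appropriately preserves the dependence among each person's errors. The result will describe forecasting with about a week of data, without establishing whether mood itself evolves continuously.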